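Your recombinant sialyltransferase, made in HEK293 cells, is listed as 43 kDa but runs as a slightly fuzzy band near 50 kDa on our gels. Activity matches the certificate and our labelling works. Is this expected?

Yes, that is expected for a sialyltransferase made in HEK293 cells. A listed mass is normally calculated from the amino acid sequence, while the cells add glycans during secretion. Each N-linked glycan adds roughly 2 to 3 kDa on a gel, so two or three would account for your shift. The glycans also vary from molecule to molecule, which makes the band fuzzy. With activity matching the certificate and your labelling working, you can carry on using it as you are.

No further check is needed, but if you want confirmation for your records, denature 1 to 2 µg, treat it with PNGase F for an hour at 37 °C following the supplier's protocol, and run it beside an untreated sample. The band should sharpen and move towards 43 kDa, although any O-linked glycans will remain and may keep it slightly higher. PNGase F itself runs near 35 kDa, so don't mistake that band for a breakdown product.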